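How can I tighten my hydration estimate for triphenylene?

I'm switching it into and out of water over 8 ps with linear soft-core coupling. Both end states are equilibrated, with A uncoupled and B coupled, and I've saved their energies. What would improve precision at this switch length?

Most people add more switches, but each still ejects water from the solute too late. Keep soft cores and use enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

From the end-state means μ and standard deviations σ of U_B − U_A, set E = (1−λ)μ_A + λμ_B and s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

Negative s steers lagging configurations toward the moving offset, opening the cavity sooner and wasting less work. Include the offset's motion in the work, then add E(1) to your A-to-B Bennett estimate.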